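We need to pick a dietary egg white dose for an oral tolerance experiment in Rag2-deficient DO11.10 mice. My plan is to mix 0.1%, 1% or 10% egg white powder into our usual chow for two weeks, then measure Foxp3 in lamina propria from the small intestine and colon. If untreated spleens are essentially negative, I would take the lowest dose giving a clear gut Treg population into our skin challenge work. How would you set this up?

Add a group eating that chow without egg white, and collect both gut sites from it. Chow-fed mice of this strain can have higher Foxp3+ percentages among gut CD4+ cells than wild types without receiving ovalbumin, despite a Treg-free thymus and nearly Treg-free spleen. Your rule could therefore select a dose that does nothing.

Results aren't uniform across labs, so begin by comparing gut with spleen in your untreated animals, measuring Foxp3 among live CD4+ cells with the transgenic receptor. In the titration, subtract the zero-dose mean from each dose's mean, site by site. If you need less background, start every group on purified casein diet before weaning and keep it as the base.

Will that definitely work? The matched control dependably accounts for background, and casein diet lowers that background in small intestinal lamina propria without eliminating it. A colonic benefit isn't established, so there the diet is only something to try, comparing untreated colons on each diet. Take forward the lowest dose that clearly exceeds its own zero-dose gut control.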